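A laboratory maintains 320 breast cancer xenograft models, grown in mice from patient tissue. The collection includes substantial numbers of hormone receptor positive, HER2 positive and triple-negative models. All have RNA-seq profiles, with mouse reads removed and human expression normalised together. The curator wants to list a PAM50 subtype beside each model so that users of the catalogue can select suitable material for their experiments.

A catalogue made from one random median reference would present some accidents of sampling as properties of the models.

To see why, write log2 expression as x(g) = μ(g,k) + e(g), the mean of gene g in subtype k plus individual variation. A subset's median depends on both its subtype mixture and its particular members. Matching oestrogen receptor proportions fixes neither completely. Meanwhile, individual variation places many profiles near a boundary, where a slight reference shift reorders genes and reverses the top two Spearman correlations.

A reference free of mixture proportions is r(g) = [μ(g,1) + … + μ(g,K)] / K. Estimating it requires labels, so first classify against medians from at least 50–100 models. Estimate each μ using all 320, skipping Normal-like if rare, and then reclassify x − r. The draw now enters only through a few borderline labels, which hardly move the means.

For patient tumours, expect roughly fivefold less disagreement. That gain is unconfirmed for xenografts, so compare about ten independent starts pairwise and mark ambiguous models. The argument concerns stability and cannot establish biological truth.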